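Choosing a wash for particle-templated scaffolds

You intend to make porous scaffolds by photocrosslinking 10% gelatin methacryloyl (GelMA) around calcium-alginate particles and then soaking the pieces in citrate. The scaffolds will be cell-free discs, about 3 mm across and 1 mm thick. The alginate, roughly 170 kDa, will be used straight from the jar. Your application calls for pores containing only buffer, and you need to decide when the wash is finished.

Judge the wash by following fluorescein-labeled alginate inside a full-size disc. Loose particles are misleading, since they dissolve within 20 minutes, whereas 170 kDa alginate in small GelMA discs leaves residue after two days in citrate. Laboratories disagree on this outcome, so test before changing materials.

Cast one disc with labeled particles and a blank without alginate. Confirm that the labeled disc starts clearly brighter. Soak both in 55 mM sodium citrate in phosphate-buffered saline at 37 °C for 48 hours, rinse, and image their centers at the original settings.

If the signals match, keep your alginate.

If the labeled disc stays brighter, shorten the chains. Stir a covered 20 mg/mL aqueous sodium alginate solution at 80 °C for three days, dialyze against water with a 3.5 kDa cutoff, and freeze-dry. Alginate reduced to about 16 kDa clears from these discs in 48 hours by fluorescence. Label some, repeat the test, and switch if it clears.

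If both persist, try thinner discs or a longer soak and retest. Should unacceptable residue remain, change the pore template.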